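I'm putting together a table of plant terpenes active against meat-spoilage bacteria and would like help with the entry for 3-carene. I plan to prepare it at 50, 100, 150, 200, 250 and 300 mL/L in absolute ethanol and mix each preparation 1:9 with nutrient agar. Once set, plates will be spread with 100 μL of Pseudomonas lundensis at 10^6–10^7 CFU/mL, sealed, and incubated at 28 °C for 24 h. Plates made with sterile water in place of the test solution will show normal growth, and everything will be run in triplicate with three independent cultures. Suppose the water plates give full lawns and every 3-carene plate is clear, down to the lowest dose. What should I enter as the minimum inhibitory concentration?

Let's write down what is actually in each plate. Mixing 1:9 gives us 5, 10, 15, 20, 25 and 30 mL/L of 3-carene. The rest of each addition is ethanol, so the lowest-dose plate contains 9.5% ethanol by volume and the highest contains 7%. Our water plates contain none, which means we have changed two things at once.

Is that enough ethanol to matter? Pseudomonads are typically slowed by a few percent, and growth commonly stops somewhere around 5–8%, as a rough range. We are at or above that throughout, and the plate with the least terpene has the most solvent. We might lose some ethanol while pouring warm agar, but we would need to lose a large share to be safe, and sealing the plates retains what remains. Ethanol alone could well keep them clear for 24 hours. The water lawns show only that the inoculum and medium were good, and every replicate shares the same confound.

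Could 3-carene be active too? Certainly, since monoterpenes can disrupt membranes, but these plates would probably look the same either way. Even without the solvent problem, inhibition at every dose would give us only an upper bound of 5 mL/L. Here we can't attribute even that bound to the terpene.

So we should enter “not determined; confounded by 7–9.5% ethanol”, and shouldn't yet list the compound as active on this evidence. To get a number, we repeat with ethanol fixed at about 1% or less, using a tolerated dispersant such as a little Tween 80 if needed, and include plates with exactly that vehicle. We run twofold dilutions from about 30 mL/L to well below 5 mL/L, keeping doses sealed separately. The MIC is the lowest final concentration with no visible growth, provided the vehicle plates grow normally.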